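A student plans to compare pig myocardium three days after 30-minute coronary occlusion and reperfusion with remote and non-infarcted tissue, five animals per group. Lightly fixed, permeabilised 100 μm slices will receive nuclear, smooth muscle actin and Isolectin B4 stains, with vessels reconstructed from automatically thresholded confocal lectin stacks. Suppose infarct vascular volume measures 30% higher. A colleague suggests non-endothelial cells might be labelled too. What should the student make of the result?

Let's ask what makes a voxel count as vessel. Isolectin B4 binds terminal alpha-galactose, and the threshold accepts anything carrying enough of it. Pig endothelium is rich in that sugar, but it is not exclusive to endothelium, and the lectin also labels monocytes and activated macrophages. In healthy myocardium these contribute little. Three days after reperfusion, the infarct is crowded with inflammatory cells, so the extra signal appears precisely where the remote and non-infarcted controls cannot account for it.

Could it be large enough? If vessels occupy roughly 5 to 10% of the tissue, a 30% rise needs only another 1.5 to 3% of tissue volume. At roughly 1,000 cubic micrometres per cell, we need 15,000 to 30,000 labelled cells per cubic millimetre, which is quite plausible in this infiltrate. Cells lying against capillaries will merge with them during segmentation, so removing small round objects will not fully help.

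We should give real vascular change its due. Surviving vessels may dilate and sprouting is beginning, but day three is early for substantial new network, while capillary injury and oedema push density down. If there were no vascular gain at all, we could still see this increase, with apparently thicker vessels and extra stubby branches. The nuclear stain may reveal rounded lectin-positive cells, but neither it nor smooth muscle actin establishes endothelial identity.

So the colleague's objection holds, and the student should not report 30% more vasculature or angiogenesis. The likeliest reading is that leukocytes have inflated the lectin-positive volume, with true vascular volume possibly unchanged or reduced. We would co-stain with pig-reactive CD45 or a macrophage marker and reconstruct vessels from VE-cadherin. CD31 alone is less decisive because some leukocytes carry it too. Only an increase that persists in endothelial, leukocyte-negative tubes should count as vascular.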